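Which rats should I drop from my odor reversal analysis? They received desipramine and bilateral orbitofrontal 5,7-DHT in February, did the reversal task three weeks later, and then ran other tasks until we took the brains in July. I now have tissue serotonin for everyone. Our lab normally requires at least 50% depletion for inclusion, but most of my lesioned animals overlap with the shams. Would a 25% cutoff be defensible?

Five months separate your surgeries from your dissections. By then, orbitofrontal serotonin should be around sham level even after a good local lesion. It can fall to about a fifth of normal at three weeks and be fully restored by about three months, probably because the surviving raphe neurons regrow their axons. July's values cannot tell you who was depleted during reversal, so drop nobody under either cutoff.

To check the procedure, operate on new lesion and sham groups, matching the original infusions, anesthesia, feeding and training. Take their tissue at three weeks. For 80% power at two-sided 0.05, you need about 16 × (SD/difference)² + 1 per group. If your SD were 35 percentage points, an 80-point difference would require five each, before losses. Test raw concentrations against the new shams, including noradrenaline, dopamine and adjacent cortex for selectivity.

In your paper, say that this validates the surgery without confirming each original rat's lesion. The recovery curve is poorly mapped, so claims about your later tasks need tissue from those weeks too.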